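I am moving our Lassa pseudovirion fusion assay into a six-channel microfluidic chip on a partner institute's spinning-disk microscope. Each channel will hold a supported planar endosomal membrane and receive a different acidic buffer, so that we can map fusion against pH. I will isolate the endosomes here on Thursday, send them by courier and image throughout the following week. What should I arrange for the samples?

Ship and store the endosomes at 4 °C, and use them within two weeks of Thursday. Tell both laboratories to avoid dry ice and freezers. Once frozen, endosomes can spread into abnormal membranes that capture virus as usual yet fail to fuse, which you could mistake for failed acidification in the chip.

Refrigeration should cost only about a quarter of the fusion activity, though the evidence is thin. Coat channels each day, check that the membranes are smooth, and reserve one channel for a pH known to trigger fusion. Compare the other channels' fused-to-docked ratios with that one.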